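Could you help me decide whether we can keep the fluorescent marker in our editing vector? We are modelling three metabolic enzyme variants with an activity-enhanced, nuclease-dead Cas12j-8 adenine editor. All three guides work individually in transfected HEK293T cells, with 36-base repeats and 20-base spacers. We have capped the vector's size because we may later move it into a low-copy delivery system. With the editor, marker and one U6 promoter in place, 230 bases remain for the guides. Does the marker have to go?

Engineered, RuvC-dead Cas12j-8 editors can edit three sites in transfected HEK293T cells from an array containing only repeats and spacers, at about the level of individual guides. You can therefore probably keep your marker.

You might expect to need tRNAs between the guides, since Cas12j relies on RuvC for array processing in vitro. Two would bring your insert to about 315 bases and force the marker out. That would be a premature sacrifice. You need not reserve room for a 3′ HDV ribozyme either, as editing persists without one.

First, stay with your enhanced editor, because the wild-type version is weak however the guides are supplied.

Second, put three consecutive units after U6, each made of your existing repeat followed by one validated spacer, and finish with the terminator.

Third, check the fit. Three units of 56 bases, plus about seven for initiation and termination, occupy 175. You have 55 left for cloning junctions.

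Fourth, run replicate transfections with the array, with each guide separately and with the three single-guide plasmids pooled. Supply the editor from its own plasmid for this test so that editor and total guide DNA stay constant. Express array editing as a ratio to each control at the same adenine.

Fifth, adopt the design if array and pool agree within replicate variation. When both are below the separate guides, look at guide dose or competition for editor. When the array alone is low, try shuffling the spacers, which costs no space, or adding a terminal repeat, which still fits. A 3′ ribozyme and then internal processing elements come next, and only those would threaten the marker. None is a demonstrated fix.

Finally, repeat the comparison under low-copy delivery before committing to it. Support so far is limited to transient transfection, and the way the guides become usable is unexplained.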